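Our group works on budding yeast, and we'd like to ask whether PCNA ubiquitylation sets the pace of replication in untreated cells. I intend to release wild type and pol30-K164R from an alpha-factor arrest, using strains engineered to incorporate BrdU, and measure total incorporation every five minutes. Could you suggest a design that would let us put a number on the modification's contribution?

Build the experiment around deletion of the ubiquitin ligase Rad18. In undamaged fission yeast, K164R slows bulk replication and reduces Polε on DNA, yet rad18Δ does neither, so the point mutant alone overstates the ligase's contribution. The suspected reason is that the substitution impairs PCNA itself. That pattern is known in fission yeast, and even there results depend on the lab, so you need to find out how your budding yeast behaves.

1. Make wild type, pol30-K164R, rad18Δ and the double mutant in one background. Lysine 164 also accepts SUMO, so add siz1Δ if you want to test the relevant SUMO ligase in your organism.

2. Release independent cultures of each side by side. Estimate when synthesis begins and how fast it proceeds as separate quantities.

3. Subtract each mutant's rate from the wild-type rate. Your number is the deficit shared by the two single mutants, which is at most the smaller of the two. Attribute it to Rad18-dependent PCNA ubiquitylation only if the double mutant's deficit does not exceed that of K164R.

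4. Where K164R and the double are alike and both slower than rad18Δ, quote the rad18Δ value. Report the remainder as having no established cause, because this design cannot supply one. Where all three mutants are equally slow, and a slower strain would have been measurable, K164R is an acceptable proxy for this assay.

5. Where no mutant differs from wild type, try a finer measurement before excluding a role. In fission yeast, Rad18 loss lowers loaded PCNA, increases single-stranded gaps and causes a lag in late regions that total BrdU misses. Sequence your time course, fit replication curves and compare 300 bp bins when the genome is a quarter, half and three-quarters copied. Interpret that as relative timing, not fork speed.

Start by deleting RAD18 in both of your existing strains, then run all four together.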